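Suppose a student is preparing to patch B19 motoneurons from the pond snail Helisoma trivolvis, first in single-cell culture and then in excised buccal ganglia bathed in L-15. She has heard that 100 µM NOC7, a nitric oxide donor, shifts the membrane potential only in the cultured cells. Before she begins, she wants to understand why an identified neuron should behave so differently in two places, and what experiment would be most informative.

She has heard correctly. Isolated B19 cells depolarize by a few millivolts at this dose, while those in the ganglion do not. The cause is the ganglion's own nitric oxide synthase activity. When the enzyme is inhibited, the neuron responds to the donor again.

How that activity conceals the response is unsettled. Locally made NO may already have pushed the membrane potential as far as NO can push it. Alternatively, it may maintain an inhibitory circuit that offsets the donor. Blocking synthesis would restore the response under either account, so recovery cannot choose between them. It also means that she can proceed without knowing which is right.

She should begin by giving both preparations 100 µM NOC7 under whole-cell current clamp, reading the cultured cells near 30 seconds for the initial phase and 3 minutes for the sustained phase. Next comes the essential treatment, in which ganglia spend 1 to 2 hours in 1 mM L-NAME together with 100 µM 7-nitroindazole. She then applies the unchanged dose of donor, which releases NO without the enzyme's help. The response should rise from almost nothing to roughly 3 mV, near the initial response in culture.

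A parallel set of ganglia should spend the same time in vehicle, to show that neither waiting nor solvent produces the recovery. In both sets she should measure resting potential before adding NOC7. Saturation earns the status of a working explanation only if the vehicle group stays unresponsive and the inhibited, responsive group begins more negative by about the amount it then depolarizes.

Silencing synapses with cadmium or low calcium looks more direct, but both disturb the neuron's own calcium entry. In an isolated B19, 500 µM cadmium removes the whole sustained phase and around two thirds of the initial phase. She should therefore build her experiment around synthase inhibition and a retest at 100 µM.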